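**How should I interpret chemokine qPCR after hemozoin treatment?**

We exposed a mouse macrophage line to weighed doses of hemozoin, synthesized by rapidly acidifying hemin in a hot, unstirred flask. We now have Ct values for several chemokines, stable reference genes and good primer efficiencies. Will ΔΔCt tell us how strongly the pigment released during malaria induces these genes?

It will describe only your particular powder. Your conditions tend to yield nanocrystal aggregates, which induce more chemokine mRNA per microgram in cultured mouse macrophages than parasite-sized synthetic crystals do. Reference genes cannot remove that difference.

Resynthesize with slow, stirred acidification followed by still incubation at 70°C, and look for uniform 0.8–1.0 µm crystals under a scanning electron microscope. Repeat the qPCR with both preparations and natural pigment, equalizing heme. Only then call your first numbers high or low, because there is some weak evidence that natural pigment stimulates more than acid-precipitated hemozoin.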